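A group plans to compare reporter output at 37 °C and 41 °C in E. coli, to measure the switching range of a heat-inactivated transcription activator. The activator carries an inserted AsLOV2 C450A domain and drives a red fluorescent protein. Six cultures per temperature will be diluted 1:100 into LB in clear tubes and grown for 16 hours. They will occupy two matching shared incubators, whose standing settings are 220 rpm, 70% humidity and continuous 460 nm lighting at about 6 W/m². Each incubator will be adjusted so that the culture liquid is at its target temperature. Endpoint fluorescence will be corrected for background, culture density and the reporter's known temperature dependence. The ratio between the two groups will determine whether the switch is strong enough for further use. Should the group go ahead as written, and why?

The temperature comparison is sensible, provided that heat is the only thing acting on the switch. You have covered liquid temperature, culture density and the reporter's own temperature response, and six cultures per group should reveal a useful difference. Sixteen hours in LB gives a stationary-phase endpoint, which is acceptable for a practical screen.

That leaves the lighting. AsLOV2 binds a flavin that absorbs strongly near 460 nm, and the clear tubes would receive 6 W/m² × 57,600 s, or about 350 kJ/m². C450A is usually treated as locked in the dark state because it cannot form the cysteine–flavin adduct. However, the mutation leaves the chromophore in place. LOV domains lacking this cysteine can be photoreduced to a neutral semiquinone that mimics the lit state, and their flavin can generate reactive oxygen that damages the surrounding protein. Either could alter your activator, although I cannot tell how much at this intensity.

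Would identical lighting cancel in the ratio? It would only if light changed output by the same factor at both temperatures. Here, light and heat could both loosen the same inserted domain. Light might lower output at 37 °C and shrink the apparent range, or assist inactivation at 41 °C and exaggerate it. Neither your corrections nor more replicates would expose that, and it could change your decision about the switch.

I would therefore go ahead with one change: grow both groups in darkness. Since the incubators are shared, wrap the tubes in foil without restricting air exchange, and set the liquid temperatures using wrapped tubes. I expect lower output at 41 °C, and am fairly confident that the ratio will then reflect thermal switching. Whether the light would have caused a large error is uncertain, but excluding it costs almost nothing.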